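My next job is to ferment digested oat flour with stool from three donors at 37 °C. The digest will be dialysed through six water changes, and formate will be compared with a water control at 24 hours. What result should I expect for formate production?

I'd be naming a whole pool after one of its sources. Any other source missing from the control then inflates my answer. Similarly, soil fungi totalled as "plant pathogens" can suggest disease pressure on grass when the responding fungus probably lives on moss.

Here the overlooked source is the digest, because food acids can survive extensive dialysis. I might well see excess formate and report production when it had actually started high and fallen, as can happen with oat flour.

So I can't predict even the sign of the change, and the endpoint won't reveal it. I'll sample every vessel immediately after inoculation, then at 5, 10, 16 and 24 hours. I'll subtract each vessel's own starting value, then the control's change, and report the result as net production or consumption.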